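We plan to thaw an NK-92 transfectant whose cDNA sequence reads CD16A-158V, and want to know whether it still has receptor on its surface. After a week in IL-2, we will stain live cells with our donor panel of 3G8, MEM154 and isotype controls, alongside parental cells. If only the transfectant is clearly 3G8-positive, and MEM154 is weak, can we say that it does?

You are carrying a panel from bright cells to dimmer ones, where a real signal can sink into the background. That misleads when the conclusion rests on the missing signal. MEM154 can stain 158V NK-92 cells weakly, probably because they have much less receptor than primary NK cells, so people who type them by the donor rule can wrongly call them F.

Your MEM154 may well be weak for that reason. However, your variant is known from sequence, and your question rests on a positive result with 3G8, which binds both forms. Run the stain as planned, compare 3G8 with its isotype and the parent, and report a clear shift as surface CD16A.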